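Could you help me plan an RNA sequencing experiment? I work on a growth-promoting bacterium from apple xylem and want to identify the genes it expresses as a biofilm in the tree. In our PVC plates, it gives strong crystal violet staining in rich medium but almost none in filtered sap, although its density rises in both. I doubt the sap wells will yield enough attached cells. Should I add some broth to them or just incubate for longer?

Adding nutrients or time is the usual response, but it treats growth as the only limit, and broth would alter the expression you want to measure. Your cells already grow. They may be missing the cellulose-rich vessel wall, so test the surface first.

1. Dissolve carboxymethyl cellulose–dopamine conjugate in water at 0, 5, 10 and 20 mg/mL. Add 20 µL of 1 M NaOH per mL, leave on glass overnight at 37°C, and rinse three times. Use glass because coated PVC is untested.
2. Verify the layer with Calcofluor White, then grow cultures in sap and rich medium from OD600 0.1 for 24 hours at 28°C.
3. Stain with crystal violet and measure the covered fraction in at least ten fields, repeating with independent cultures. Subtract matching cell-free blanks, as the layer may take up dye.
4. If attachment in sap improves, harvest RNA from unstained wells with the best coating.

A severalfold gain is possible, but support is slim, so finish this pilot before booking sequencing. Confirm key genes in plants, since dopamine and stagnant sap may also affect expression.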